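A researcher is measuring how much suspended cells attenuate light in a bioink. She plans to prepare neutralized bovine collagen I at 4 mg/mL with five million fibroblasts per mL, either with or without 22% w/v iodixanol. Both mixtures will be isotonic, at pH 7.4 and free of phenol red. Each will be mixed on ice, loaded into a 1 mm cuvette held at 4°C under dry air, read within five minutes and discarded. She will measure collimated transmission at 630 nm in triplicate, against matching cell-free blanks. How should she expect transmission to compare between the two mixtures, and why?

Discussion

Start with what removes light from the beam. Fibroblasts and iodixanol barely absorb at 630 nm, so attenuation relative to the blanks comes from scattering, which depends on the index difference between cells and liquid. Cells are near 1.37 and dilute collagen in saline is near 1.335. Adding 22% iodixanol brings the liquid to about 1.37, close enough that overshooting the match is no concern.

Next, check whether scattering actually follows that difference, because for objects as large as cells it levels off once the phase delay is large. A 15 µm cell with a mismatch of 0.035 delays light by about five radians, giving an extinction cross-section two to three times its projected area. A residual mismatch of 0.005 to 0.01 gives only 0.75 to 1.5 radians, below the plateau, and the factor falls to roughly 0.3 to 1.

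Then convert to transmission. Five million such cells per mL over 1 mm present a total projected area about 0.9 times the beam area. The optical depth is therefore around 1.8 to 2.7 without iodixanol and 0.3 to 0.9 with it, corresponding to roughly 7 to 17% and 40 to 75% transmission. Both are comfortably measurable. Any forward scatter reaching the detector would narrow the gap without reversing it.

Finally, consider whether the samples change before they are read. Collagen fibrils would add turbidity, but five minutes at 4°C allows little assembly, and dry air prevents fogging. Isotonic conditions preserve cell volume and hence cell index, while iodixanol stays outside the cells on this timescale. It does alter buoyancy, but cells move negligibly through cold, viscous collagen in a few minutes.

She should expect clearly higher transmission with iodixanol, probably by severalfold, because it nearly matches the liquid's index to the cytoplasm. Transmission will remain below the blank because organelles and membranes still scatter. The direction is very secure, although the exact ratio depends on cell size, and the measurement can proceed as planned.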